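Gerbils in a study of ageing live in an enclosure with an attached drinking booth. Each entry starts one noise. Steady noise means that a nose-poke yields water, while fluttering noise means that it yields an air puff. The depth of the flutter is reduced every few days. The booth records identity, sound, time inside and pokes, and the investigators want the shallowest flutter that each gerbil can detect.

The natural first attempt counts all pokeless visits as hits during flutter and false alarms during steady noise, then takes d′ = z(H) − z(F), where z is the standard normal quantile.

Suppose, however, that a fraction u of entries are passing inspections that never produce a poke. If drinkers withhold at rates h and f, the booth records

H = u + (1 − u)h and F = u + (1 − u)f.

Both approach one as u grows, with F rising further. Substituting h = 0.69, f = 0.31 and u = 0.2 turns a d′ of 1 into about 0.8. Reaching threshold then takes deeper flutter.

To recover h and f, we must shrink u. Inspections tend to be quick, so look among steady-noise visits for a distinct peak of short, nearly pokeless stays. If one exists, discard all visits up to its upper edge, for both sounds. Recalculate same-day rates per gerbil and depth as (pokeless visits + 0.5)/(visits + 1), and locate d′ = 1.

This derivation assumes that quick departures are independent of the sound. An excess during flutter suggests real avoidance, so present both filtered and unfiltered thresholds.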